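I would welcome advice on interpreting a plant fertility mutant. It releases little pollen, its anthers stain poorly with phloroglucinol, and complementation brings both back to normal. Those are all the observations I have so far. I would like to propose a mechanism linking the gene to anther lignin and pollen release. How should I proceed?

Look inside the anthers before calling a dehiscence defect even likely. Phloroglucinol mainly reveals coniferaldehyde groups, and barely stained anthers can have normal lignin autofluorescence and opening while the pollen within dies. Complementation can repair those traits independently.

With three or more replicates and wild-type controls, section anthers through the opening period, apply Alexander stain to whole ones, and compare wall autofluorescence. Blame dehiscence only when delayed or failed opening traps pollen. Blame abortion when opening is normal and grains have collapsed. Meanwhile, report possibly altered lignin content or composition, leaving the shedding unexplained.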